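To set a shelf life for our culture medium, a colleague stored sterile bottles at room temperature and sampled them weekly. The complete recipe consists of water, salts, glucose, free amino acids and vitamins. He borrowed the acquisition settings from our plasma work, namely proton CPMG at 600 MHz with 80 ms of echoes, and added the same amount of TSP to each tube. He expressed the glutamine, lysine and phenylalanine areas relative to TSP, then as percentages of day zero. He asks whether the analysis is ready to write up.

I see no reason to change it. The plasma settings did make me pause, because in plasma this experiment can miss a substantial part of the lysine and phenylalanine. Those molecules hop on and off albumin, losing signal during the echo train and gaining linewidth as they do. The added width, after allowing for shimming, is then used to scale the concentrations back up. Medium supplemented with serum or albumin would raise the same question.

His recipe, however, contains no protein, and the bottles held no cells to secrete any. Neither the amino acids nor the TSP has a protein to bind, so a linewidth correction has nothing to recover.

The ordinary relaxation losses of small molecules remain, but with unchanged settings and essentially the same solution they cancel when each week is divided by day zero. A falling ratio can therefore be read as a real loss of that ingredient. He should plot the percentages against storage time, show the spread between bottles, and set the shelf life by the first ingredient to cross his acceptance limit.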